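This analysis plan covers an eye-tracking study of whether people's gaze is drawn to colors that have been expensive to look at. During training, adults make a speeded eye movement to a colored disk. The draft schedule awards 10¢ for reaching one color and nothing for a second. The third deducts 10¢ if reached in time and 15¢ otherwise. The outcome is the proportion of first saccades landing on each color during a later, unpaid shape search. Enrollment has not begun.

Calling those saccades capture by a costly color would be mistaken, because reaching it saves 5¢. We will therefore score errors and timeouts as zero for all colors. Reaching the loss color will yield −10¢ with 80% probability and +10¢ otherwise, with the odds reversed for gain. People largely keep responding under such payoffs, though we will pilot this for saccades. Each trial will present the color with the fewest successes. To assess deliberate withholding, we will test whether loss capture appears, particularly in participants who afterward attribute their earnings to color.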